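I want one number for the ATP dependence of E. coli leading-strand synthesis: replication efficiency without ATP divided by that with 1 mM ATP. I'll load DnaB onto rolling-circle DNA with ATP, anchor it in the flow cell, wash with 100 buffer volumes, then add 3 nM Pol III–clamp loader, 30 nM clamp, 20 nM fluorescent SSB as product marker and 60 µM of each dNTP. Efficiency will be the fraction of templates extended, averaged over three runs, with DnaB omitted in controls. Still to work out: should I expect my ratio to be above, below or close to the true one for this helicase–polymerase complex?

I should expect a ratio close to the true one under these conditions.

Could the SSB marker inflate it by trapping frayed strands and opening the fork without ATP? To do so, it would have to capture roughly 35 or more exposed nucleotides at a time, repeatedly, over kilobases. Thermal fraying generally opens only a few base pairs, and 20 nM SSB will not melt a long duplex. It mainly coats the tail after the strands have separated. Any SSB-assisted strand displacement by Pol III alone would also appear in my controls without DnaB, so it would not pass as helicase-dependent synthesis.

The 100-volume wash should remove the free ATP used for loading, and any left bound to DnaB could support only a few steps. Both arms share the same loading, proteins and scoring, so differences from inactive templates or incomplete detection should largely cancel.

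I'll divide the fraction extended without ATP by that with 1 mM ATP in each run, and report the mean and spread as the dependence on added ATP at 60 µM of each dNTP.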